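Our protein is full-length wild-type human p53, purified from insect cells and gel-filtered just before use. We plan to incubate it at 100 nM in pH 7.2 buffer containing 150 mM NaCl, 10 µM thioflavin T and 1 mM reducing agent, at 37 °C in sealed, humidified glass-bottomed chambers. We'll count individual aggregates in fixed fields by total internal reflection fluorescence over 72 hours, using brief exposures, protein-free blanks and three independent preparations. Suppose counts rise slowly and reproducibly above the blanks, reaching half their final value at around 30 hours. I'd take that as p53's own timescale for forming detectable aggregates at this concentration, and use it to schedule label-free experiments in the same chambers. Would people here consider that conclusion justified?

A count in this experiment requires an aggregate to form, bind thioflavin T and reach the roughly 100 nm layer illuminated above the glass. The 30-hour midpoint measures formation only if the other steps are comparatively fast and do not disturb it.

Several alternatives are already covered. Gel filtration removes pre-existing large aggregates, sealing limits evaporation, brief exposures limit photodamage, and blanks account for fluorescent debris. The glass may promote aggregation, but it will also be present in the later experiments.

The dye will not be. It is in hundredfold excess over p53, and binding could stabilize some species or alter their growth. Protein-free blanks cannot reveal this, so transfer of the timing to dye-free samples remains a risk.

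Transport needs an estimate too. An aggregate of 50 nm radius has a diffusion coefficient of about 6 µm²/s at 37 °C. The chamber depth is unstated, but diffusing across even 1 mm takes roughly L²/2D, or 23 hours. Aggregates formed within the first hour could therefore accumulate on the glass over days, producing a slow rise that levels off as the solution empties or the surface fills. Independent preparations would reproduce that curve because they share the same geometry.

Early formation is also plausible, since the DNA-binding domain of wild-type p53 is only marginally stable at 37 °C. Aggregation could still be slow at 100 nM, but these counts cannot distinguish slow formation from slow arrival. Experiments scheduled around 30 hours might miss the formation phase entirely.

The conclusion is therefore not yet justified. The schedule should instead come from p53 aged without dye in the same chambers and sampled from minutes to 72 hours. Each gently mixed sample should receive thioflavin T only at readout and be counted on fresh glass after the same short contact time, so that sample age varies while collection time stays fixed. Until then, 30 hours describes only the accumulation of dye-positive particles at the surface.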